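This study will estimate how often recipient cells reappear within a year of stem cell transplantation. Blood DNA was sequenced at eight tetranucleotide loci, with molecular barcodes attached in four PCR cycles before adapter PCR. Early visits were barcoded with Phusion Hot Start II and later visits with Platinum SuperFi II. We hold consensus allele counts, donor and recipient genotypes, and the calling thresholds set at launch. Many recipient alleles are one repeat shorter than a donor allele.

Before estimating recurrence, we will set stutter thresholds separately for each barcoding enzyme. Both proofread and carry DNA-binding domains, yet SuperFi II may stutter about twice as much, mimicking returning recipient cells. Barcoding can influence stutter more than the longer adapter PCR, and consensus preserves the relative gap because early slips can dominate a family. Since evidence for the gap's size is limited, we will run pure donor DNA with both enzymes, keeping the adapter enzyme fixed. At each locus, we will divide n−1 reads by all assigned reads, before and after consensus, then judge each visit against its matching background.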